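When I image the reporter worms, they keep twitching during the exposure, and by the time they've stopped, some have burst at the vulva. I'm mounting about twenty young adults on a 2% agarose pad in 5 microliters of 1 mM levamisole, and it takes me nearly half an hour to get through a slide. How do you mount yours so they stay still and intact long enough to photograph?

I'd use stronger levamisole and fewer worms per slide. At 1 mM, paralysis is slow, and over half an hour the pad dries and the coverslip squeezes animals that are already contracted, which is probably why they burst.

Put five to eight worms in a drop of 5 to 10 mM levamisole in M9 and wait about five minutes, covered, until they stop moving. Transfer them in 5 to 10 microliters to a fresh 3% agarose pad made in M9, about two layers of lab tape thick. Lower the coverslip gently, without pressing or sliding it, and finish within 10 to 15 minutes. Grouping the worms with an eyelash first saves a lot of searching.

If they burst immediately, suspect pressure or buffer, so support the coverslip with dabs of Vaseline and check that the drug wasn't diluted in water. If they burst late, seal the edges with VALAP to slow drying.

For persistent twitching, try fresh levamisole with 0.1% tricaine. Sodium azide at 10 to 25 mM gives very still worms for quick snapshots, but it's toxic and blocks respiration, so avoid it for mitochondrial or dynamic readouts. For drug-free imaging, use 0.1 micron polystyrene beads on a 10% pad.

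Keep the time from mounting to imaging similar across genotypes, and exclude burst animals from your measurements.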